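A criterion that suits conspicuous cases undercounts inconspicuous ones, and can create a difference between groups. When single mammary cells are grown in gel, scoring only visible organoids misses progenitors that make small clones. Two populations with similar numbers of progenitors then appear unequal. Replating every well, including the apparently empty ones, reveals the hidden growth.

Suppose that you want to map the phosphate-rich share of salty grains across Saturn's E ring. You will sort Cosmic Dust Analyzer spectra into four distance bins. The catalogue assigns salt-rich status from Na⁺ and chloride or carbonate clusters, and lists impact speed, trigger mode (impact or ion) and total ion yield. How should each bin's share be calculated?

The bins correspond to the cell populations, and salt-rich status to visibility. Ion triggering usually removes Na⁺, leaving chloride and carbonate grains identifiable by their clusters. Phosphate grains lack these and, on limited evidence, seem to go uncounted like the small clones. Their overall share probably falls nearly threefold, and bins with more ion triggering could show a false depletion.

A grain cannot be assayed again as a well can, so compare subtypes only where the early lines were recorded.

1. Tabulate subtype against trigger mode in each bin. Expect about 36% of salt-rich spectra to be impact-triggered overall.
2. If phosphate is strongly associated with impact triggering, count the N impact-triggered salt-rich spectra per bin and the k phosphate-rich ones among them.
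3. Report k/N with an exact binomial interval, noting that this overcorrects if phosphate grains trigger on impact more readily.
4. Show the unrestricted shares as low estimates, and claim no gradient from them alone.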